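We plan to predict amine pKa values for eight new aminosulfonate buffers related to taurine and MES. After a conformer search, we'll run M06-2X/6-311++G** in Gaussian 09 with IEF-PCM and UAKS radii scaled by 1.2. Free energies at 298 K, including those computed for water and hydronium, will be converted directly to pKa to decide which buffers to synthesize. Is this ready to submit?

The step I'd pause over is the direct conversion, since it trusts a continuum model to treat different charge states equally well. Such models place the solute in a hollow, but the tails of its electron distribution reach into the surrounding dielectric, especially around negative groups. Whatever error that introduces goes straight into an uncalibrated result.

In amino acids, this probably contributes to your settings giving pKa values up to about two units too high. Your buffers also pass from zwitterion to anion, so you might synthesize compounds that buffer below the intended range. For sulfonates, that is only a suspicion.

Run a pilot first. For unfitted amino acid values, D-PCM with explicit escaped-charge compensation cuts the root-mean-square error by roughly 0.5–1 unit, whereas uncompensated D-PCM offers no gain. Try it on taurine, MES and MOPS alongside your present method. Use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, keep your basis, and recompute water and hydronium to match. If the problem carries over, IEF-PCM should overshoot the literature values and D-PCM should come closer. Submit the eight with whichever does better.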